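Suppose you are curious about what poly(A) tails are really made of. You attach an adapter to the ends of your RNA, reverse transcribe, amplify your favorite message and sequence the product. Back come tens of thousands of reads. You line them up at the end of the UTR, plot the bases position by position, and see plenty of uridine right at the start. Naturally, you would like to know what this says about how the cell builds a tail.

Now, how many independent tests of your preparation do those reads give you? None, because they all went through it together. This kind of library can put uridine level with adenosine at position one while other methods barely see it there. We don't know why, and few transcripts have been examined, so you have to test your own. No amount of refiltering will do that for you.

Go back to RNA from the same stage and make a ribodepleted RNA-seq library. Find the reads that run from your UTR into the tail, and check the boundary against the genome. Divide the number starting with uridine by the number covering that position. A few dozen will tell you whether you have roughly half or just a few percent.

Then put three questions to both libraries. Are non-A bases present? How common are they? Where are they? Interpret only the answers that match. Junction uridine can be real, but until yours replicates, you report it as an amplicon observation that may be technical, and you propose no mechanism.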